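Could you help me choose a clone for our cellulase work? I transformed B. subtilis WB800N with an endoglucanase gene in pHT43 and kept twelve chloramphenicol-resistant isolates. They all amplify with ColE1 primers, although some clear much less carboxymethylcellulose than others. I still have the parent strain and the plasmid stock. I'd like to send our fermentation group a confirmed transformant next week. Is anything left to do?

Yes, you still need evidence of free plasmid. Your parent strain has pBR322-derived DNA in its genome, including ColE1, bla, partial tetA, and cat interrupted by neo. Your primers should amplify that unaided, and pHT43 can recombine there to confer resistance without persisting as a plasmid.

If time allows, retransform into KO7, which lacks this DNA. Otherwise, use this plan.

1. Streak out the isolates, and process the parent in parallel.
2. Shortlist by PCR across a vector-insert boundary, and patch on neomycin. Sensitivity suggests that vector cat replaced the interrupted copy. Neither test proves free plasmid.
3. Give the cells 30 minutes at 37 °C in 1 mg/mL lysozyme, then isolate plasmid DNA.
4. Load undigested and digested samples beside your stock. This is the deciding test: send only an isolate with free plasmid and all the right fragments, neither of which should appear in the parent.
5. Ask the fermentation group to repeat that test after their run.

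Don't diagnose integration from small halos. Its effect on yield hasn't been quantified, so compare your halos with the gel before linking them.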